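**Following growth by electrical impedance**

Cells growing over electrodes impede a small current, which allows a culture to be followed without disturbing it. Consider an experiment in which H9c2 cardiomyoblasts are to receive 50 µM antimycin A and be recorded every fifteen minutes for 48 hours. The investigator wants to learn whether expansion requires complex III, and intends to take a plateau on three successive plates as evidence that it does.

Each trace arises from cells responding to the contents of a particular vial. Antimycin A is a bacterially derived mixture, and at this dose its effect on H9c2 growth depends on the lot: some material arrests the cells, while other material lets them keep dividing. Frequent readings and repeated plates describe one vial more precisely, but cannot reveal this dependence.

The plate should therefore hold several lots from different suppliers, all in one batch of serum. Record a baseline 24 hours after seeding, then give four wells each DMSO, 10 µM rotenone as an arrest control, or 50 µM of each lot. Because impedance also follows attachment and shape, count nuclei and measure BrdU uptake in parallel wells at 24 and 48 hours.

Where lots diverge, the first thing to try is an oxygen consumption titration of each, together with an unrelated inhibitor such as myxothiazol. For this experiment, place every lot on all three plates and publish a separate curve for each before assigning any plateau to complex III.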